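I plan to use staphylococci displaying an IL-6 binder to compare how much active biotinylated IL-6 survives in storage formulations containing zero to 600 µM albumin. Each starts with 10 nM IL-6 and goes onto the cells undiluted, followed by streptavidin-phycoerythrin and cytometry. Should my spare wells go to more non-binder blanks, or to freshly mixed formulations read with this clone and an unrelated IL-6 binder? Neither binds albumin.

**Best answer:** Your stabiliser follows the sample into the measurement, in enormous excess. Weak side effects become substantial at such ratios. The solvent DMSO, for example, binds only feebly to the molecular host in one enzyme assay, yet is plentiful enough to evict the reporter dye.

With albumin, the error can run upward. On thin evidence, and for unsettled reasons, hundreds of micromolar can increase staining of target binders without moving non-binders. You could credit a formulation with protection that really arose during staining, and extra blanks would never tell you.

Take the second option. Run both binders with fresh 10 nM IL-6 at every albumin level, keeping one set of blanks. A shared rise over flat blanks indicates an assay effect. Then express each stored sample relative to its fresh counterpart.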